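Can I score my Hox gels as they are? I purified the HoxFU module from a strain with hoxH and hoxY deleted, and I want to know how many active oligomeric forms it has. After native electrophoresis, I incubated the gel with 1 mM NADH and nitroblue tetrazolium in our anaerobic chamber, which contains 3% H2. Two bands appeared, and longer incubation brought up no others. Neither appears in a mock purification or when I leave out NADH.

Best answer: Yes, you can. Chamber gas becomes a problem when a stain depends on H2 oxidation, because scarce hydrogen can hide whole complexes, and an inventory then needs a sealed vessel of 100% H2. Your preparation lacks the hydrogen-activating subunits, and its electrons come from the NADH you added, so more hydrogen would contribute nothing. Keep your present procedure, estimate both apparent masses against native markers, and confirm the subunits by mass spectrometry. Report two detectable forms with diaphorase activity, treating their oligomeric assignments as provisional.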